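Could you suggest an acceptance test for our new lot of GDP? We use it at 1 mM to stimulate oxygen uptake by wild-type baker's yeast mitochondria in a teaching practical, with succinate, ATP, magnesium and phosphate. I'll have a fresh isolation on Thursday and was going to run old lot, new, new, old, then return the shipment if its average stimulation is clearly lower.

You could reject perfectly good GDP that way. A fresh preparation can give roughly 2.3-fold stimulation once, then about 1.25-fold for hours, so even your symmetrical order favors the old lot.

Run one old-lot trace and record it separately. From 15–30 minutes later, repeat that lot until two successive increments (rate after GDP minus baseline) agree within your usual precision. Then compare the lots in balanced order, averaging only those runs, and finish with the old lot to check stability. This behavior is documented in only one strain and laboratory, so confirm the leveling off yourself.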